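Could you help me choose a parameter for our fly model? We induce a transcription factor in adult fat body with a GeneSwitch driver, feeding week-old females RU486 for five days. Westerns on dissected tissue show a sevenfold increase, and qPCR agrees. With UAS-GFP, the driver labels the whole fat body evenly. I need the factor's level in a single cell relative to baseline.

Stain for the factor itself in induced and uninduced females of that age, using your five-day regimen. GFP maps driver activity, while both assays average over cells, so all three could miss accumulation confined to a minority. This can happen in fat body, though its frequency is unknown.

Score every DAPI-marked cell. If intensities rise together, keep sevenfold. Otherwise, use the uninduced tissue to set a cutoff and measure each fly's positive fraction, f. Assuming similar cells and unchanged negatives, give responders 1 + (7 − 1)/f and the rest 1. At f = 0.3, responders would be at 21 times baseline.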